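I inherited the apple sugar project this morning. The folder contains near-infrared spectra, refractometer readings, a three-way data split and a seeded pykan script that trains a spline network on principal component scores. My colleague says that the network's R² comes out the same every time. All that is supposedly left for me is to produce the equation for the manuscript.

Above all, I need to repeat the conversion with the seed unchanged. That steady R² only describes the network. Swapping splines for elementary functions seems sensitive to floating-point noise, so my next run could give a much worse equation.

I'll try about ten seeds and give three of them six reruns each, some after restarting Python. Those must include the worst and the manuscript's candidate. If the networks agree, any scatter comes from conversion. Every equation goes straight to disk.

Each run also needs a full calibration pass just before converting, and about 200 joint refitting steps afterwards with sparsity switched off, although that won't prevent every failure.

How will I recognise a bad copy? I'll compare equation predictions e with network predictions n on validation apples, using 1 − Σ(e − n)²/Σ(n − mean(n))². Under about 0.5 means failure, but that boundary is weakly supported, so I'll check sugar errors too.

I'll pick before touching the test apples and report spread and failures within and across seeds separately. I should also fit Gaussian radial edges, which would spare me converting at all.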